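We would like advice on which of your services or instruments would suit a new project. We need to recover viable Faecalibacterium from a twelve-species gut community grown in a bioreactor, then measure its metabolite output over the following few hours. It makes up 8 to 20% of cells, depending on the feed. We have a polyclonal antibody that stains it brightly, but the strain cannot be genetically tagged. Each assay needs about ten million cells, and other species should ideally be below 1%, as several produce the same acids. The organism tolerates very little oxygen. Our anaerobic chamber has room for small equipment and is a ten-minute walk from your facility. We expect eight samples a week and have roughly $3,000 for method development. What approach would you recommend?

I'd recommend magnetic separation inside your anaerobic chamber, with flow cytometry at the facility to check purity. It takes about an hour, whereas conventional sorting exposes the cells to oxygen.

Start with about a billion total cells, giving at least 80 million targets and ample room for losses. Label with titrated antibody for 15 minutes, wash, add magnetic microbeads against the antibody's host species for 15 minutes, and run two successive columns. Use reduced, azide-free buffers, and bring plastics into the chamber 48 hours early because they release oxygen.

Getting below 1% contamination is plausible but needs testing. First stain the other eleven species individually, and preabsorb the polyclonal against any that react. Confirm purity independently by qPCR or 16S sequencing, since other species can stick to the target and a mixed clump counts as one positive event. For free contaminants, add a third column or deplete the main one. For attached ones, try 0.25% trypsin-EDTA for 15 minutes at 37°C, after bead binding and a serum-free wash but before the first column. Capture can survive this, though your antigen may be sensitive, so compare purity and recovery with an undigested half. Sorting is a fallback only with an instrument housed anaerobically.

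Put a pure culture through the same procedure, including any trypsin, and compare its viability and butyrate output with untreated cells. Include acetate in the assay medium, since Faecalibacterium uses it to make butyrate, and take a time-zero sample.

Your budget should cover a small magnet, reagents and several pilot runs, though get quotes and cost the sixteen columns a week separately. Fixed samples of each species and the mixture would be the best things to bring first.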